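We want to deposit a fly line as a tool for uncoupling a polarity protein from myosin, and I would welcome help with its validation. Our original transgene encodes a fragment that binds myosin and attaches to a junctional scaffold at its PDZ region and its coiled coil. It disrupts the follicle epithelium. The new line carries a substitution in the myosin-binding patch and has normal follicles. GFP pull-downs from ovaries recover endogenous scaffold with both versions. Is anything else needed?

The natural next move is to repeat the ovary pull-downs and quantify the scaffold bands. Even equal bands would not validate the tool, because endogenous scaffold offers both attachment points, and one may be enough for full recovery.

Make three tagged scaffolds instead: one complete, one without the PDZ region, and one without the coiled coil. Express each in S2 cells with the original or substituted fragment, keeping the boundaries and tag used in your flies. A substitution that is harmless in one fragment can break a contact in another. Include GFP alone as a background control, and blot the inputs and recovered bait.

Read the original fragment's lanes first, since a deletion that it cannot bind tells you nothing about the substitution. Then see whether the substituted fragment binds each deletion too. If so, describe the line as defective in myosin binding with both scaffold contacts detectable. If one is missing, record both defects in the stock description, because the normal follicles could result from either or from the two together.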